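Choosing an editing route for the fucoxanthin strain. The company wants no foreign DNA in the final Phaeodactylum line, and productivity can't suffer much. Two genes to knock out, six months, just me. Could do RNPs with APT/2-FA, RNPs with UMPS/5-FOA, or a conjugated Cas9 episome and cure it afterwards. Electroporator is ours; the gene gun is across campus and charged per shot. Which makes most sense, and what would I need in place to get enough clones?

I'd electroporate RNPs and select on APT/2-FA. No DNA goes in, and APT loss should cost little, whereas UMPS knockouts need uracil feeding.

Target both genes alongside APT, because you can use that selection only once. Start with two guides per gene, about 8 µg of Cas9 per cuvette, exponential cells, no carrier DNA, three days of recovery and plates with 10 µM 2-FA plus 5 µg/mL adenine. The adenine helps more knockouts form colonies, and the finished strain won't need it. Pilot APT alone, then run enough cuvettes for 50 to 100 colonies. Subclone, sequence both alleles, and compare fucoxanthin productivity in three independent lines against wild type in plain medium.

Build the episome meanwhile, and switch if the pilot fails by week six. It preserves APT, but needs curing and sequencing to show no DNA remains, so check now that the company accepts it.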